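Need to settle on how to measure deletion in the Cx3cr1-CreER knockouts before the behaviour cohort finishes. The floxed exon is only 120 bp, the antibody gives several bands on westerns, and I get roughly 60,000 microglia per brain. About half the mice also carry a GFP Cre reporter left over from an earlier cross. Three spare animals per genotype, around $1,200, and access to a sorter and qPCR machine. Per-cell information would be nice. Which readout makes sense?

I'd sort microglia and run genomic qPCR for the floxed exon. It measures the fraction of alleles deleted, 60,000 cells is plenty, and six samples should fit your budget, depending on sorter fees.

- Sort live CD11b-positive, CD45-low cells regardless of GFP. The reporter can recombine without your gene doing so, and some Cx3cr1-CreER lines also express YFP, which overlaps with it.
- Extract DNA with a micro column kit and run triplicates at 2 to 5 ng per well.
- Place a 70 to 100 bp assay within the exon and normalise to an undeleted locus such as Tfrc. Check efficiency on ear DNA first.
- Compare with tamoxifen-treated, Cre-negative floxed mice, matching the cohort's dosing and interval. A relative signal of 0.1 means about 90% deletion.

In flox/flox mice, 90% deletion also means at least 80% of cells have lost both copies, which gives you much of the per-cell answer. If deletion is partial or location matters, BaseScope can target an exon this short, but it could consume your budget. Standard RNAscope needs a longer target, and I'd skip that antibody.

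If you can, sort the behaviour animals at the end too, so you can relate deletion to phenotype.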